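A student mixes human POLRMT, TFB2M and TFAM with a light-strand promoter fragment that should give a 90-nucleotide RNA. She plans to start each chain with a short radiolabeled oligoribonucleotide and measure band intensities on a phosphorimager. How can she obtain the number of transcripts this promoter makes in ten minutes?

Each primed chain carries one label. With unextended primer retained on the gel, it follows that:

Run-off concentration = total primer concentration × run-off counts ÷ total lane counts.

Only productively extended primer enters the numerator, so poor priming should masquerade as weak transcription. Across the three identical starting bases, a dinucleotide slips or prematurely adds the +4 nucleotide and stalls. Pairing arguments favor a +2 to +4 trimer, but that is the very same dead-end molecule, and it primes poorly. Therefore, use the 5′-phosphate-labeled +1 to +3 trinucleotide, a homopolymer that nevertheless reaches full length efficiently.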